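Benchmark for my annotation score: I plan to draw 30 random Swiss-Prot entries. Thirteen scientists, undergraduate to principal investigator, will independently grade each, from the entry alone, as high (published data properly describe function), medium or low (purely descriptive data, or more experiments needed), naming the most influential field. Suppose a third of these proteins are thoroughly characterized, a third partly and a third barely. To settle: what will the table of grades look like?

Each grade combines what an entry says with what its reader considers sufficient evidence. The rubric leaves that threshold open: "properly describe" is undefined, medium has no criteria, and "more experiments needed" fits almost any protein. An undergraduate may accept a confident function line that a principal investigator discounts after seeing the references.

Could those personal standards really reshape the table? They would only need to differ by about one category, which is easy with these definitions and this range of experience.

So the 390 grades are unlikely to form three clean blocks of ten entries. Expect the best agreement on nearly empty or exceptionally rich entries, split votes on many others, and some receiving all three grades. Some raters will be consistently stricter, and the fields they name will vary too.

Because everyone grades every entry, averaging should still recover a rough ranking, but the categories will be soft. I'll define each grade with example entries first, report agreement between raters, and compare my score with each entry's mean grade.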